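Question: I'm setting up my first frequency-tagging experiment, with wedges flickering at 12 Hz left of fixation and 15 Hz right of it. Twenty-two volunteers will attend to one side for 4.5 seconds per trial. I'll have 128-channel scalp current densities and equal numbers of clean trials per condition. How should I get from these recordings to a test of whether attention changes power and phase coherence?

Best answer: People often worry that coherence is biased by trial count, but your equal numbers keep that from favouring either condition.

The open decision is where to look for a change in something spread over many sensors. It is tempting to go wherever the signal is clearest. Doing so assumes that the manipulation merely turns up a fixed pattern. If it enlarges the pattern's footprint, the main difference may be far from the clearest signal.

Each wedge should drive its largest response contralaterally. Attention effects on both your measures can nevertheless turn up ipsilaterally, although a larger footprint is only a proposed explanation, and contralateral gain also occurs. Picking the strongest electrodes, even from pooled conditions, could leave you reporting that attention does nothing.

Let the test search the whole scalp. Remove the first 0.5 seconds, detrend, and Fourier transform the remaining four. With F as one condition's single-trial complex coefficients at the tag, calculate evoked power as |mean(F)|² and coherence as |mean(F/|F|)| at each electrode. Subtract unattended from attended for every volunteer, keeping wedges and measures separate.

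Then run a cluster-based permutation test, with roughly seven neighbours per electrode and connections across the midline. Threshold paired t-values at p < .05 and add up adjacent ones sharing a sign. Randomly sign-flip volunteers' entire maps at least 1,000 times, retaining the largest absolute sum each time. Get each observed cluster's p-value from that distribution, and correct for your four combinations of tag and measure.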